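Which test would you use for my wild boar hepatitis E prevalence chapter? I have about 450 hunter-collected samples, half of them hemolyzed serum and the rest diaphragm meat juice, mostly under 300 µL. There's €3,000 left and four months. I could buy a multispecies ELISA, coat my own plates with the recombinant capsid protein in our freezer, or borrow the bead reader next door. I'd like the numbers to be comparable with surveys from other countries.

I'd buy the multispecies ELISA, choosing the kit used most in the surveys you want to compare with. Six plates should fit your budget, but get a quote. Homemade plates or beads would need validation that could consume your four months.

1. Ask the manufacturer about meat juice and hemolysis, then pilot both sample types.
2. Meat juice contains less antibody, so start about tenfold less dilute than serum, where the protocol allows. Check this on 20 to 30 serum and juice pairs, including positives, borrowed if necessary.
3. Run single wells, retesting borderline samples and a random 10%.

Report seroprevalence with confidence intervals separately by sample type and age class. Without paired validation, flag the meat juice figure as a possible underestimate.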